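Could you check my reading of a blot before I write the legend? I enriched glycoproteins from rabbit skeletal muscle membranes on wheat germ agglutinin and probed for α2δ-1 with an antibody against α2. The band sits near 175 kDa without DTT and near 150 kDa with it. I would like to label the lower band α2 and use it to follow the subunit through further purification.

Your labelling is reasonable. A drop on reduction is misleading with soluble, C-terminally truncated α2δ-1 secreted from cells such as HEK293. That material can run about 20 kDa lower with DTT although most of it is still one chain, so it needs a check that δ has actually gone.

Your protein comes from muscle membranes. Native, membrane-anchored α2δ-1 is normally cleaved into α2 and δ, which stay together through disulphide bonding. You are identifying a subunit whose processing is already established, and your bands behave as expected.

Label the unreduced band α2δ-1 and the reduced band α2. Give both sizes as apparent values, since glycans affect migration, and say that the shift is consistent with release of δ. You should not expect to see free δ with an antibody against α2.

For the purification, reduce all fractions in the same way, run them beside an aliquot of starting material, and pool those richest in α2. There is no need to add intact mass measurements for this purpose.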